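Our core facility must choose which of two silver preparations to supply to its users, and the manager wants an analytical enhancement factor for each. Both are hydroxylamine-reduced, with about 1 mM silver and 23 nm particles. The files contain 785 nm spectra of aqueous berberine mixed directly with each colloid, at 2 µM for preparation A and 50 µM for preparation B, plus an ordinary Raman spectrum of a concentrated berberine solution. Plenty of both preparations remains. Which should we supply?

Begin with how the intensity arises. Most surface-enhanced signal comes from molecules in gaps between aggregated particles. At fixed instrument settings, write

I_SERS = k n G,

where k is an instrument constant, n counts adsorbed molecules in the beam and G is their average enhancement.

If the aggregates were fixed, intensity would rise with concentration c and then saturate. Here cationic berberine creates the aggregates, so G also depends on c, and that dependence dominates. Signal is undetectable at 0.1 µM, peaks sharply near 1 µM and is severalfold lower at 10-100 µM. Neutralisation followed by charge reversal is a plausible but unconfirmed explanation.

Now substitute into the analytical enhancement factor:

AEF = (I_SERS/c_SERS)/(I_Raman/c_Raman) ∝ n(c)G(c)/c.

Excess berberine both lowers the numerator and inflates the denominator with unadsorbed molecules. Even with equal intensities, B would score 25 times lower than A. The existing files therefore cannot rank them.

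Nor can monolayer coverage supply the right dose. The formula c = Nπd²/a uses molar particle concentration, diameter and molecular footprint, ignores G, and gives about 0.2 to 5 µM depending on the estimate of N. The procedure follows:

1. Mix one volume of 20 µM berberine with nineteen volumes of each fresh colloid, giving 1 µM, and measure immediately.
2. Since this optimum rests on a coarse series with one recipe, check 0.1 to 100 µM in decades and refine around the best point. Keep mixture ages equal.
3. Record extinction spectra. The strongest band near 700 nm is the guide, since overdosed mixtures also aggregate.
4. Integrate 1242-1308 cm⁻¹. Check that other normalised bands follow the same curve, which argues against reorientation.
5. Calculate both factors at one shared concentration near the peak, with settings matched to the ordinary Raman reference.

Supply the higher-scoring preparation, treating differences within the 5-10% repeat scatter as unresolved.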